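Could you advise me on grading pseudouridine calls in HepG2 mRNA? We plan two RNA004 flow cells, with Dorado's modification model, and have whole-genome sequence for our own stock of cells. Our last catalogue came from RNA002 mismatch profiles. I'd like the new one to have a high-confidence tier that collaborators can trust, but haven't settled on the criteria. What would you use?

Genomic variants are the usual fear in a cancer line, but your genome sequence lets you remove those at the outset.

I would think harder about inheriting a standard of proof from a different measuring system. If the old evidence was really a reading error, it belonged to the reader as much as to the sample, and an upgrade can erase it.

Your first catalogue rested on RNA002 mistaking pseudouridine for C. RNA004 can make that mistake in only a few percent of reads at a fully modified site, while Dorado reports 90% or more. Asking for both signals would sound rigorous, yet could keep some of your best sites out of the top tier. Experience varies between labs, and few synthetic contexts have been tested, so compare the two signals on matched modified and unmodified oligonucleotides for sites you care about.

Give low mismatch no penalty, and leave C calls out of the modified count, because mismapping also produces them. Require 20 valid reads, meaning those that match the reference and are classified as modified or canonical. Sequence unmodified in vitro transcribed RNA with the same model and thresholds, and find the false-positive rate for the 9-mer centred on each site. Subtract that from modified reads over valid reads, keep sites reaching 20%, and rank by the result. Your top tier should hold only passing sites with independent support, such as chemical mapping in HepG2.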